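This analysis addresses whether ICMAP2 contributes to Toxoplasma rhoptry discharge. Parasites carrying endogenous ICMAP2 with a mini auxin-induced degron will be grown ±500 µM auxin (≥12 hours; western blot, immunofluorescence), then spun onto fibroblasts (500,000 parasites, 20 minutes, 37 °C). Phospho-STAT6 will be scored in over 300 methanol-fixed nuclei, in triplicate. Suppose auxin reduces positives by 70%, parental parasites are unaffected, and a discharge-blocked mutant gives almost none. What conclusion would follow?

I start with what the signal means. Host STAT6 is phosphorylated within minutes of ROP16 injection, even without completed invasion, so nuclear phospho-STAT6 at 20 minutes is a fairly direct measure of rhoptry discharge. The discharge-blocked mutant shows that background is low, and the unaffected parental line argues against auxin itself impairing the parasites or the host response.

Could the degron leave enough ICMAP2 to support some discharge? Twelve hours or more is ample for a system that usually acts within a few hours, and the blot and immunofluorescence will reveal substantial persistence. A small protected pool could escape detection, but that would make the knockdown understate the protein's importance. It could not create a 70% drop, so it matters only if I try to interpret the remaining 30%.

With depletion confirmed, I would conclude that ICMAP2 contributes substantially to rhoptry discharge and is needed for it to occur efficiently, since its depletion cuts the proportion of injected host cells by about 70%. I would not claim that it is absolutely essential, or that the remaining positives prove an ICMAP2-independent route. The assay also leaves open whether it acts in rhoptry positioning, docking or the release step itself.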